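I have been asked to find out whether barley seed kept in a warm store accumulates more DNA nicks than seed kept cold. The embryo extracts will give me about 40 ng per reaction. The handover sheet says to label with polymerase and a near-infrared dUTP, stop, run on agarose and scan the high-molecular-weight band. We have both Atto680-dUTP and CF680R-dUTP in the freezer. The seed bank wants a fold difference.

First I need to pick the dye. Atto680 wants 100–500 ng, so I will use CF680R, which gives roughly ten to fifteen times the signal.

Can I really load straight after stopping? The free nucleotide will run clear, but that says nothing about whatever else is in the vial. CF680R-dUTP stocks contain fluorescent contaminants that end up at the genomic position. I would be measuring (warm + background)/(cold + background), which drifts toward one and could make poor storage look harmless. Dye standards would merely change the units.

So the main amendment to the sheet is that every stopped tube, controls included, goes through a P30 gel-filtration spin column. I will load the flow-through and leave the small molecules in the resin.

I also need to see that this worked. The evidence covers just two dyes on agarose, and I have no figure for our lot. I will make one control without DNA and one without polymerase, each with full dye, and run them both cleaned and uncleaned. The first tells me what comigrates, and the second adds whatever sticks to barley DNA. Anything beyond a trace after the column means another purification. I could drop the column only if the uncleaned controls were negligible against my faintest sample, and each new lot needs its own test.

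Recovery will vary, so I cannot assume 40 ng reaches each band. I will measure DNA after cleanup, put dye standards in the same gel, and calculate:

Dye per microgram = (sample − no-polymerase control)/(standard slope × micrograms in the band).

Then I will blend the most damaged extract with cold-store DNA in several proportions, holding mass constant, to check linearity. The polymerase may add several dyes at each nick, and I have no reference of known nick density, so my report will give relative values only.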